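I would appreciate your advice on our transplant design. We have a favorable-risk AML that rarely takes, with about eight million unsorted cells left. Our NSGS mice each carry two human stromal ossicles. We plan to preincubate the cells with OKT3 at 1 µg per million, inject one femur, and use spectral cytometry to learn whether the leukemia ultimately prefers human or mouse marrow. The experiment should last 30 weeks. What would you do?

I would use the tail vein. In a femur, as in an ossicle, that OKT3 dose can leave T cells able to expand, and your slow leukemia may not establish before graft-versus-host disease forces euthanasia. Intravenous cells colonize ossicles well without irradiation, and you avoid giving one site a head start.

Once the ossicles are 4–8 weeks old, incubate at your planned dose for 15–30 minutes. Leave the antibody in and deliver 0.4–1.0 million cells per mouse, including some animals without ossicles.

Weigh them regularly and stain monthly for human CD45, CD3, CD33, CD34 and CD14. Apply a 1% threshold separately to myeloid cells and T cells. At week 30 or a humane endpoint, assess every ossicle apart from mouse marrow, whatever the blood showed, and verify mutations in sorted blasts.

Should femoral delivery prove necessary, deplete T cells first. About 6 µg OKT3 per million cells is an alternative for bone, but needs piloting in ossicles.

The data are few and other labs' findings vary, so let your own CD3 measurements test this choice.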